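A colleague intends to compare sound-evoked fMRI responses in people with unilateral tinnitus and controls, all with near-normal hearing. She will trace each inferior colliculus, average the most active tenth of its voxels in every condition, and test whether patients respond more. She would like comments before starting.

A quick positive result could credit tinnitus with a difference that depends on the analysis. An excess measured her way can cease to be significant under a shared template with fixed voxels, and the boundary is probably the bigger influence. She should trace blind to group, then substitute a template while changing nothing else. Separately, she should keep one boundary and switch to voxels fixed across conditions, comparing effect sizes and confidence intervals throughout. I support the plan with those additions, reserving a firm claim for a difference that withstands both.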